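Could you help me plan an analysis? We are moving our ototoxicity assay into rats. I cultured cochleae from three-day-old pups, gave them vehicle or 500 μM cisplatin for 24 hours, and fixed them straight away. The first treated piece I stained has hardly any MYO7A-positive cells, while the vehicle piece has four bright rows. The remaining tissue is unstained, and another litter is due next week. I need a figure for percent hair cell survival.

Those cells may still be there. In neonatal mouse explants, this exposure nearly erases MYO7A staining from intact hair cells, probably by inhibiting protein synthesis. Stain your remaining pieces with phalloidin and DAPI as well. Count every bundle or cuticular plate with an intact nucleus beneath it, regardless of MYO7A, and divide by the vehicle count from a matching region and length.

Rats may behave differently, so give some of next week's treated cultures 24 drug-free hours before fixation. If staining returns while structural counts hold steady, the apparent loss was fading.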